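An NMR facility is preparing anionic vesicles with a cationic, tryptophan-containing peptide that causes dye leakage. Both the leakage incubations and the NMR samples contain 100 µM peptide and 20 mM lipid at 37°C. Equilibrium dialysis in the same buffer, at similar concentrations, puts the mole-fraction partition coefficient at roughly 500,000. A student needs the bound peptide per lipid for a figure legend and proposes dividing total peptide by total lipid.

Dividing total peptide P by lipid L is the usual shortcut, and its flaw is that it counts free peptide as bound. We can derive when that matters.

Let x be bound peptide per lipid, K the partition coefficient and W the water concentration, 55.3 M. Free peptide is xW/K, so conservation gives P = xL + xW/K. Rearranging gives

x = (P/L) × L/(L + W/K).

When L is near or below W/K, the answer depends strongly on K. A coefficient inferred from leakage, which limited evidence suggests can be severalfold higher than a fluorescence value, could then exaggerate binding. That situation calls for resolving tryptophan spectra into free and bound bands at the working concentrations.

Here, however, L is 20 mM, while the independently measured K puts W/K near 0.11 mM. The bound fraction is 20/20.11, or over 99%. Even halving K leaves about 99% bound, so spectral decomposition would not change the legend.

The student should go ahead and report x ≈ 0.1/20 = 0.005, or one peptide per 200 lipids.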